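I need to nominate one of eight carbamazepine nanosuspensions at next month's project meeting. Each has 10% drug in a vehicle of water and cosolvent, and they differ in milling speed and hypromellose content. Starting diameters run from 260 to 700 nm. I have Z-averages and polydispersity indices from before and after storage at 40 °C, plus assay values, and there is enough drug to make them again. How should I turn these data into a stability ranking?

The usual approach is to favour the smallest batch with the least drift, but it overlooks crystals that never reach the light-scattering cuvette. A few needles can settle out while Z-average and polydispersity hold steady, and assay cannot distinguish them from nanoparticles. Your 260 nm batch deserves particular scrutiny, because very fine drug dissolves more readily and redeposits on larger crystals, faster at 40 °C.

Make microscopy the entry test for your ranking. Start today with the stored samples, shaking them and viewing them undiluted at 200× and 500× before the slides can dry. Score needles beyond 2 µm as present or absent, using the same number of fields each time.

Next, remake the eight and inspect them straight away. List any positives as initial failures. Keep the others sealed for ten days at both ambient temperature and 40 °C, then score them again. For parallel sizing, dilute with carbamazepine-saturated vehicle passed through a 0.1 µm filter.

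Nominate only a batch that stays needle-free, and confirm it with an independent preparation. If all eight fail, explore milder milling and more hypromellose. Present a pass as a screening result, since ten days cannot establish shelf life.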